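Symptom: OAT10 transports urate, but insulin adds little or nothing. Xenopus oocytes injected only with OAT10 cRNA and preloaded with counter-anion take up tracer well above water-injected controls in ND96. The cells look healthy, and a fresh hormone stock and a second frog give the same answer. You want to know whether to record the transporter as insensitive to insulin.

Change the buffer before deciding. Even 2 mM K⁺ can reproducibly mask severalfold stimulation through the oocyte's native receptor. Remake ND96 with 98 mM NaCl and no KCl, and use it throughout insulin exposure and uptake. Run normal ND96 beside it, giving each medium untreated and water-injected groups. After background subtraction, report both the fold change and the absolute gain, since K⁺ withdrawal can alter basal transport differently for each construct. A response here shows that regulation is possible, without establishing its size in vivo.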